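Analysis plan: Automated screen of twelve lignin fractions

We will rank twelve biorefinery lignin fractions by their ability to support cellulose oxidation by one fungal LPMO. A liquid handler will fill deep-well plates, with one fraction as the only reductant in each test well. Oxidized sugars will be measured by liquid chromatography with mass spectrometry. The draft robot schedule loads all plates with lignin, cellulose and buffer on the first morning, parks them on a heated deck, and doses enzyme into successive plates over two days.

We will replace that schedule so that each plate receives fresh lignin, cellulose and enzyme in a single session. Although dissolved phenolics appear to deliver the electrons, a day of warm contact between lignin and cellulose can lower oxidized sugar yield with nothing taken out. The reason is unsettled. Under the draft, a fraction could rank poorly just because its plate waited.

1. Fractions will be weighed in advance and stored dry. We will add no soaking or washing step, because the washed solid retains very little donor activity.

2. The robot will complete one plate before wetting the next, keeping the delay to enzyme short and equal across wells. Any interruption will postpone the assembly of remaining plates.

3. Triplicate wells will contain 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose. Liquid and solids will be shaken together for 24 hours at pH 5 and 50 °C.

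4. Every plate will carry a no-enzyme blank for each fraction, a no-donor blank and a 1 mM ascorbate reference. We expect the reference to yield more product.

5. We will sum the oxidized sugar peak areas, subtract the matching no-enzyme blank and rank the means, reporting their spread and the no-donor level.

6. If the instrument forces a wait, we will first run that exact hold beside fresh assembly, in replicate and with equal time after dosing. We will calculate R = blank-corrected held area / blank-corrected fresh area, and permit the hold only where R is near or above one.

Support for this precaution is narrow, and other laboratories report mixed outcomes. The size of the loss and the effect of shorter or colder waits are unknown. Anyone reusing this plan should run step 6 to learn whether timing matters for their materials.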